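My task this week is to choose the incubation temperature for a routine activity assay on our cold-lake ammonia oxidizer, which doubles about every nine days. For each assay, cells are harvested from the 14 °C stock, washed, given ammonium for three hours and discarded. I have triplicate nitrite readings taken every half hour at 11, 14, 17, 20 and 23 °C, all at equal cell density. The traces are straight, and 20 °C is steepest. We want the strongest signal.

The main thing is to compare the slopes of nitrite against time and take the largest. I will fit a line to each tube's readings, average the three slopes at each temperature, and check that the lead at 20 °C exceeds the scatter among replicates. A linear fit is appropriate because cell numbers hardly change during the incubation.

I would distrust a first-exposure winner if I were choosing where to grow this organism. A cold-adapted ammonia oxidizer can start quickly in the warmth and then weaken over generations, which is why a growth optimum needs steady rates through three or more passages.

Here, though, the cells spend three hours at the test temperature, a tiny fraction of one doubling, and then go in the waste. Every assay starts afresh from the 14 °C stock. There are no later generations to slow down, and the straight traces show that activity lasts as long as we need it. Provided the replicates agree, I will write 20 °C into the protocol as the assay temperature.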